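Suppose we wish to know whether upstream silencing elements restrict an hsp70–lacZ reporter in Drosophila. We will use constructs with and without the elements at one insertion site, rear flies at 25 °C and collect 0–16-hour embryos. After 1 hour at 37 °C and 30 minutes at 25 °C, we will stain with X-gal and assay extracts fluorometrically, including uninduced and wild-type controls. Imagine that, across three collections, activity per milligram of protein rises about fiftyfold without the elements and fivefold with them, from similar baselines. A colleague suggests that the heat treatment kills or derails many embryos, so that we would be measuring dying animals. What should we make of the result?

Your colleague's concern turns on whether these embryos behave like the material on which heat induction was worked out. That was largely Drosophila cells and tissues, and the method needs transcriptionally active nuclei and cells that can still make protein after a spell at 37 °C. Most of your embryos meet both conditions. The exceptions are those in roughly the first two to three hours, which induce hsp70 poorly and are easily killed by heat. With even laying, they make up roughly 15–20% of the collection. Some older embryos may develop defects later, but that need not impair enzyme production within your 90 minutes.

For damage to explain the result, it would have to remove about 90% of the responding capacity in one line relative to the other. Both lines receive the same treatment and share an insertion site, so losing the youngest embryos should dilute both signals similarly. The fiftyfold rise also shows that the treatment leaves plenty of working transcription and translation, since dead embryos do not make new β-galactosidase.

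A difference in age distribution between the lines could also shift activity per milligram, but it would have to be extreme, and recur in all three collections, to give a tenfold gap. Your X-gal preparations would readily show one line consisting mostly of very young or unfertilised eggs. The wild-type controls cover endogenous activity, and the similar baselines mean that the gap comes from induced output.

I would take the result as showing that the upstream elements restrict heat-induced reporter expression by about tenfold at this site, averaged over these stages. Heat damage is not a credible explanation for that difference, and the protocol can stand. Use the staining to see whether the remaining fivefold induction is weak everywhere or confined to particular tissues or stages.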